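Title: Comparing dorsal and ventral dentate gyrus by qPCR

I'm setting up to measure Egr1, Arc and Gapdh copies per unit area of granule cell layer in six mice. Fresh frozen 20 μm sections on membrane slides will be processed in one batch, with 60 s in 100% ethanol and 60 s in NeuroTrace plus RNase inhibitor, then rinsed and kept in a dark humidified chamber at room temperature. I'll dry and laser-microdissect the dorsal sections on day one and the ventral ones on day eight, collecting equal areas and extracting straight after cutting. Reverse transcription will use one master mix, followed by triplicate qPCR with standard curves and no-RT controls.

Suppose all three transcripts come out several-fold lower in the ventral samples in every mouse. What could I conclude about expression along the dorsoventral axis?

You could conclude nothing about dorsoventral expression, because region is completely confounded with storage time, and RNA degradation is the likeliest explanation.

Your ventral sections would spend an extra week damp at room temperature. A minute in ethanol does not permanently inactivate tissue RNases, which resume working on rehydration, and the inhibitor is largely lost in the rinse. A several-fold loss of amplifiable RNA is entirely plausible, and it would recur in every mouse. The fall in Gapdh, which should be broadly similar across equal areas of granule cells, points the same way.

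Standard curves, triplicates and no-RT controls cannot reveal RNA lost before extraction. Normalising to Gapdh won't rescue the comparison either, because different targets need not decay at the same rate.

Keep the sections at −80°C, then stain, dehydrate and dry them immediately before cutting. Collect each mouse's dorsal and ventral samples in the same session, alternating the order, and check that RNA integrity is comparable. If you need two days, do three mice on each.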